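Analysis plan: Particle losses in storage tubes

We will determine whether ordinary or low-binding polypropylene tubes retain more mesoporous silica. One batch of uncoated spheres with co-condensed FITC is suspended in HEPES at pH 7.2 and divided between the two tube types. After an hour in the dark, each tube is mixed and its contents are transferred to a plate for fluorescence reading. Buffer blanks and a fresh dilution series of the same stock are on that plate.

Separate calibrations and alkaline dissolution are needed when samples differ in a PEI-containing coating, which can sharply dim fluorescein in porous silica. Here every tube holds the same uncoated particles in the same buffer, so brightness per unit mass is shared, and we will read the suspensions directly.

Using one gain and the linear part of the single standard curve, we will calculate concentration as (signal − blank)/slope. Fractional loss will be 1 − (recovered concentration/starting concentration). We will report the difference between tube types with its confidence interval.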